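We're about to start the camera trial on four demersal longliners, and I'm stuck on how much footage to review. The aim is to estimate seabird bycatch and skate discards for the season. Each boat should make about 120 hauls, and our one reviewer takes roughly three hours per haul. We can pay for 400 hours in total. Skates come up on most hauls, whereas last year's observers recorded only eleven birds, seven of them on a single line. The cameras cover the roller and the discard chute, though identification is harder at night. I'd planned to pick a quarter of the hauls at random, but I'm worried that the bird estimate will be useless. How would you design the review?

I'd review the two separately, scanning every haul quickly for birds and sampling for skates. Your worry is justified, since a random quarter would miss that seven-bird line three times out of four.

1. Spend about 20 hours testing birds-only playback at 4 to 8 times normal speed, using day and night hauls. Have the crew attach dummy birds unannounced to measure detection.
2. Fully review 48 hauls for skates and birds (144 hours), drawing 12 per boat at random within blocks of the season. Scale skate counts up by hooks set for each boat.
3. Scan the other 432 hauls at the roller, where birds may drop off before reaching the chute. At 28 minutes each, that takes about 200 hours.
4. Keep the remaining 36 hours for identification and slow rechecks, especially at night.

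If scanning takes longer, count skates on random sections of each sampled haul to free up time. If it still won't fit, review every haul where the crew logs a bird, plus a random sample of the rest, and estimate those groups separately. Expect a wide interval, and if fast scanning misses too many birds, use this design at slower playback.

Before sailing, check the roller lighting and ask crews to show each bird to the camera and, permits allowing, keep carcasses for identification.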